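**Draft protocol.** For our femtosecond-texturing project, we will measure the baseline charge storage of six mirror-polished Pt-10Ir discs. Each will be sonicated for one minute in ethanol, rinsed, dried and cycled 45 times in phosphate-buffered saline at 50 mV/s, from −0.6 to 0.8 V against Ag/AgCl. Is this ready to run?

**Comments.** Many reviewers would ask about electrolysis, but your limits are the conventional water window for this alloy.

Cleaning just before a surface measurement can make the result read low if it removes working material along with dirt. That requires delicate projections. On this alloy textured near 10 J/cm², a minute of ultrasound can inconspicuously shear away 5–10 µm pieces and reduce charge storage, making CO₂ snow preferable. Your discs are polished and have no such features to lose, so ordinary sonication is appropriate.

1. Sonicate for one minute in ethanol, then rinse and dry.
2. Run the 45 cycles as drafted.
3. Integrate the absolute current over time for one cycle, and divide by geometric area.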